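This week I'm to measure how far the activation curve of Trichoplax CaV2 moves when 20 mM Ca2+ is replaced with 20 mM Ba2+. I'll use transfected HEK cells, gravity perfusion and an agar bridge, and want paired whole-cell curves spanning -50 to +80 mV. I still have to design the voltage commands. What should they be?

I'm subtracting two values, each drawn from a long run of stimuli. A shared bias might drop out, but drift confined to one run goes straight into the difference.

The Ba2+ run is the one that will drift. This channel's Ca2+ current is stable at 30 s spacing, while its Ba2+ current erodes with repeated pulses, even given 60 s at -100 mV. Why remains unknown. Stepping upward would probably drag the Ba2+ midpoint negative and exaggerate my shift.

A 50 ms prepulse to -200 mV stops the erosion, so I'll put one immediately before every 200 ms test, in both ions, with 30 s at -100 mV between sweeps. I'll pick cells with about 100 pA in Ca2+ to limit voltage error after the switch. Repeats at +10 mV should confirm that the prepulse steadies the Ba2+ current and leaves the Ca2+ current alone.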